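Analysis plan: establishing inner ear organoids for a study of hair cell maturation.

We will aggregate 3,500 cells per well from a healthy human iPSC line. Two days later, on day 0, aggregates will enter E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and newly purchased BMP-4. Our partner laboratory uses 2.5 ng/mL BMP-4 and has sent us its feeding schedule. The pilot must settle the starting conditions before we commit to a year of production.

The natural first choice is to adopt 2.5 ng/mL, perhaps also trying half and double that amount. All three could miss, because BMP-4 activity differs between preparations. A dose generally transfers between healthy lines, but another lot or supplier can reportedly shift it as much as sixteenfold. That figure is poorly documented, so it will only set the width of our search. We will select the dose by the tissue's response.

1. On day 0, we will apply 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL.
2. On day 3, we will photograph about ten aggregates per dose in brightfield. Later, they may be too dense to read.
3. We will measure outer epithelial thickness at three positions, averaging within each aggregate and then within each dose. Area and circularity are too inconsistent to use.
4. We will select the dose whose mean is closest to 36 µm. The expected standard deviation is about 6 µm, making 30 to 42 µm a working band, though not a validated cutoff.
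5. If adjustment is needed, we will raise the dose to thin the layer or lower it to thicken the layer.
6. Around day 21, we will stain for vesicles expressing CDH1, TFAP2A, SOX10, SOX2 and SIX1. From about day 65, we will look for MYO7A-positive hair cells. Vesicles that express TTR and lack SOX10 will be scored as ependymal.

Other laboratories have had mixed results with this target, so production will wait for our own day 21 confirmation. Even with successful induction, we expect only a small minority of cells to be otic.

Concentrated BMP-4 will be stored in single-use aliquots at −80°C and replaced every six months. Each new lot will be titrated again, and we will report thickness, dose and lot together.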